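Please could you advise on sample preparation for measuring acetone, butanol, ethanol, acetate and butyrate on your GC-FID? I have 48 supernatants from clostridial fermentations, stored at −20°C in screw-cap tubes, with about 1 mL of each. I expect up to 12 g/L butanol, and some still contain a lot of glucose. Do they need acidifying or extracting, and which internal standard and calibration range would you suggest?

Acidify and dilute them, but don't extract. All five compounds can be measured by aqueous injection on an acid-modified wax (FFAP-type) column, so confirm that one is fitted when you book. Acidification converts acetate and butyrate to the free acids, which give reproducible peaks.

1. Thaw the tubes closed at 4°C, mix well and spin at about 13,000 g for five minutes. Filter at 0.2 µm if they remain cloudy. Keep everything cold and capped, because acetone is easily lost.
2. Make one batch of diluent containing 1% phosphoric acid and 0.5 g/L isobutanol as the internal standard. If the acids are a key result, also add 0.5 g/L isobutyric acid as their internal standard.
3. Mix 100 µL of sample with 900 µL of diluent in a GC vial and cap immediately. Check on a spare that the pH is about 2, especially if the medium contained carbonate. Refreeze the remainder for repeats.
4. Prepare six or seven mixed standards covering 0.1 to 15 g/L butanol, 0.1 to 8 g/L acetone, acetate and butyrate, and 0.05 to 3 g/L ethanol. These are concentrations before dilution, so treat them exactly like the samples and calibrate on peak area ratios.
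5. Include uninoculated medium, since many recipes contain acetate, and one spiked sample to check recovery. Also run one sample without internal standard to check for overlapping peaks.

Glucose is the main nuisance, because it chars in the inlet and causes tailing and ghost peaks. The tenfold dilution helps, as does a replaceable liner with deactivated wool. Flag the sugary samples and run them last, with a water blank and check standard every ten injections.

Reasonable starting conditions are 0.5 µL at a 20:1 split, inlet and detector at 250°C, and an oven held at 40°C for three minutes, then raised at 15°C per minute to 220°C. If fouling persists, HPLC on an ion-exclusion column with refractive index detection is a good alternative and also measures residual glucose.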